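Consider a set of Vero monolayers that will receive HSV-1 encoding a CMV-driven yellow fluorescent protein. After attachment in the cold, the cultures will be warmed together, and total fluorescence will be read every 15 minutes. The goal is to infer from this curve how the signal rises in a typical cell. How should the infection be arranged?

Let cell i start at time Tᵢ and then contribute fᵢ(t − Tᵢ). The well reports S(t) = Σ fᵢ(t − Tᵢ), which resembles a typical cell's rise only when the starting times cluster. At 37°C, they span over three hours despite synchronized entry, smearing the curve.

We must therefore narrow the distribution of T itself. For this reporter and cell type, warmer incubation does most, while raising the multiplicity from 5 to 20 mainly shortens the early tail. Native genes require separate verification. So bind at multiplicity 20 for one hour at 4°C, warm rapidly, and maintain 39°C.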